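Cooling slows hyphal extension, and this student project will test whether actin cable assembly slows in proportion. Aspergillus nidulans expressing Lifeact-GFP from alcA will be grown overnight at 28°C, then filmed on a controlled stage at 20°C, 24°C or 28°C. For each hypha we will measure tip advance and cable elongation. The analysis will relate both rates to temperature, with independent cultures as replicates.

The standard choice for alcA imaging is glycerol, but it supplies enough Lifeact to stabilize cables and cut elongation to about a sixth of normal. Our temperature curve would then describe perturbed actin. We will instead culture and film hyphae in minimal medium with 2% threonine as inducer and 0.01% glucose as repressor, which lowers expression further yet keeps cables trackable. Because validation is sparse and some slowing may persist, we will first compare speeds at 28°C with those of a separate GFP-tropomyosin strain on glycerol, expecting roughly 0.4–0.6 µm/s.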